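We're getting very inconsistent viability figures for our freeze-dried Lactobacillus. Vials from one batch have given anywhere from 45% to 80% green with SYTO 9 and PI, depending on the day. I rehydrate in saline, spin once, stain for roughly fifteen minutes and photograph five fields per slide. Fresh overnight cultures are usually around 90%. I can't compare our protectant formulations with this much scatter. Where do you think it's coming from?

Rehydration is my first suspect. Freeze-dried cells have fragile, temporarily leaky membranes, so small differences in temperature and waiting time change how much PI gets in. Fresh cultures are much less sensitive, which would explain their steady 90%.

I would tighten things in this order:

1. Standardise rehydration. Let each vial reach room temperature before opening, add a fixed volume of saline at 25 °C, mix identically and wait exactly 20 minutes.
2. Fix the staining conditions. Injured cells can keep taking up PI, so time the 15 minutes in the dark, stagger samples and image immediately. Use freshly diluted dyes, around 5 µM SYTO 9 and 30 µM PI, at the same cell density each time.
3. Sample more widely. Lactobacilli form chains and clumps that can dominate five fields. Count at least 500 cells over 15 to 20 preset positions with fixed exposures. Focus in transmitted light because SYTO 9 bleaches quickly, and keep one rule for scoring orange cells.
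4. Wash consistently. One spin leaves variable amounts of protectant, and skim milk in particular adds background. Wash twice at about 5,000 g for five minutes.
5. Check the vials. Shelf position and poor seals can change residual moisture, causing real differences in survival.

To locate the scatter, rehydrate three vials on one day, stain three aliquots from each, and repeat on two more days. Disagreement between aliquots points to staining or counting, disagreement between vials points to drying or storage, and whole days shifting together points to handling or reagents. A 50:50 mix of fresh and killed cells in each session will reveal staining drift. Agreement within about five percentage points is a reasonable target.

When comparing protectants, run every formulation in each session so that daily variation affects them equally. If scatter persists, rank them by CFU on MRS agar before and after drying. That is worth doing for the finalists anyway, since green cells don't always grow.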